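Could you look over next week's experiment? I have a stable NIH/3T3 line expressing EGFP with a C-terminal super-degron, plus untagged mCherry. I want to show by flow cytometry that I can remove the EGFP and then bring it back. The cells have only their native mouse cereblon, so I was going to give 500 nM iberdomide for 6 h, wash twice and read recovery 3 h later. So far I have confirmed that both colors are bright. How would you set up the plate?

The most important change is to lower the dose to about 10 nM. After 100 nM to 1 μM, tagged EGFP climbs at 3 h after washout and falls again by 6 h. Your single reading would catch the climb and miss the fall. A second wash at 2 h does not appear to help. Drug retained in the cells may be responsible, although that is unproven.

You lose little by going lower, even with native mouse cereblon. At 10 nM, expect a half-life of 20–40 minutes and about 10–15% remaining at 6 h. A hundred times more drug is barely faster and still leaves around 5–10%.

1. Treat for 6 h with 10 nM. Since this line is new, add wells at 1, 3 and 30 nM, and take all four doses through the whole experiment.
2. Rinse and add drug-free medium. Wash vehicle wells in exactly the same way, and leave another set in drug throughout.
3. Collect cells before dosing and at 0, 3, 6 and 24 h after washout. Do not skip 6 h, because that is where a relapse shows. Add points before 3 h if you want a recovery rate.
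4. Gate on mCherry-positive cells and use geometric means to calculate (EGFP − background)/mCherry. Divide each result by the matching vehicle value.
5. Choose the lowest dose that removes enough EGFP and keeps the 6 h and 24 h values near or above the 3 h value. If the signal slips back, reduce the dose before trying extra washes.

With 10 nM, you should see roughly 70% of baseline at 3 h and a similar level the next day, so plan to describe the restoration as partial. Nobody has mapped where relapse begins between 10 and 100 nM, so inspect the 30 nM wells closely.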